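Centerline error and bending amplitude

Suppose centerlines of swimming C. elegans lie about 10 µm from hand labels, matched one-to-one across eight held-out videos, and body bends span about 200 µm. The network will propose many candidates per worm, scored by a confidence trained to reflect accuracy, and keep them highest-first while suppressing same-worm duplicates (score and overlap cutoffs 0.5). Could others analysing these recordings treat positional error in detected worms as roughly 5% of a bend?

Let's put the sizes side by side: 10 µm of disagreement against a 200 µm bend gives 5%. To make that 10%, something would have to add another 10 µm to the typical error.

Could the cutoffs do that? We keep candidates highest-first, so a worm's best-scoring centerline is selected before its duplicates. Moving the score cutoff changes whether that centerline survives, but leaves its coordinates alone. Loosening suppression mostly admits duplicates, while tightening it can remove a close neighbour. With one-to-one matching, those changes show up mainly as false positives or missed worms. The mix of detected worms can shift, but as a rough illustration, if newly admitted worms made up a tenth of the total and had double the error, our mean would only reach 11 µm, or 5.5%.

We also have imprecision in the hand labels, but their random scatter is already included in the 10 µm, so it is unlikely to hide a much larger error.

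So yes, others can treat typical positional error in detected worms in these recordings as roughly 5% of a 200 µm bend, relative to hand labels. Reasonable changes to the cutoffs should mainly affect how many worms are found.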